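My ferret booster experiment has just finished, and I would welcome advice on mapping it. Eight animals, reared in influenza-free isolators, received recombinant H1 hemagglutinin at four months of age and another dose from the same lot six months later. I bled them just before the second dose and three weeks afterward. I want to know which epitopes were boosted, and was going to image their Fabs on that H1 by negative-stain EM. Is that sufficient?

Mapping on the vaccine antigen alone is standard, and its weakness is that it can overlook antibodies primed by a different strain. Avidity lets the vaccine recall them, yet their Fabs may slip off it during purification and show up only on the older protein. Your ferrets, however, have met exactly one hemagglutinin. The priming and boosting antigens are identical, so there is no earlier strain to add, and your plan is sufficient.

Set up two reactions per animal, one for each bleed, containing 10 µg of your H1 and roughly 500 µg of Fab/Fc digest. Leave them at room temperature for 16–20 hours. After size exclusion, make grids straight away at around 20 µg/mL, on the same schedule for every sample.

Aim for 100,000–400,000 particles from each reaction. Classify them in three dimensions to distinguish close epitopes, and read occupancy from side views. Score a site as boosted when it is new or more occupied in the later bleed. Bear in mind that occupancy is not a titer, and that an empty site means only that nothing was detected.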